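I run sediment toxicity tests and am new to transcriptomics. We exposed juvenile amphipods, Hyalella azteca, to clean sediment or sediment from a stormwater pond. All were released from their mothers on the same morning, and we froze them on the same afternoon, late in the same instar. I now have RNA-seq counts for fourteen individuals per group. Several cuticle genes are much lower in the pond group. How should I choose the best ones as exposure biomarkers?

Establish where each animal was in its molt cycle, and rank candidates only among animals at a comparable point. A shared birthday and instar do not ensure that. If pond sediment slows growth, cuticle genes that normally surge before shedding will look inhibited, and your biomarker might flag any slow-growing amphipod.

Start with the orthologs of kkv (chitin synthase 1) and nvd1 (neverland1). They signal premolt in Daphnia, but verify their behavior in untreated Hyalella collected at known intervals after a molt.

Once validated, use them to label sub-stages on a principal component plot of around 500 top-variance genes. Cross-tabulate sub-stage with sediment, work within sub-stages containing several animals from each, and state whom you omitted. Next, reduce the two markers' variance-stabilized counts to their first principal component, call it phase, and run a likelihood-ratio test of `~ phase + sediment` versus `~ phase`.

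Favor genes whose fold changes survive, including cuticle genes. Report any shift in phase as its own finding. If the groups share no phase range, you will need another collection with staggered harvests.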